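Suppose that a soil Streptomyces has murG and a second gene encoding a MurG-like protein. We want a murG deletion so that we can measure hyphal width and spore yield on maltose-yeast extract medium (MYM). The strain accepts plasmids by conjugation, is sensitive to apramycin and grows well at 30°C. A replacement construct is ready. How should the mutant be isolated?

The task contains a handover: a cell must pass from its usual wall-building enzyme to a possible reserve. Conditions that support life after such a change need not allow the change itself. Selection reveals only the cells that get through, so a perfectly viable mutant can go unseen.

The tempting choice in this case is MYM, because the measurements will be made there. If the handover fails on it, we would collect only colonies that keep murG, and might wrongly dismiss the second protein as useless.

There is a precedent in the related Kitasatospora viridifaciens, where MglA can replace MurG. Its murG deletions are not recovered on MYM, but can be selected on high-sucrose L-phase medium (LPMA), after which they grow normally on MYM. Nobody knows why. For our Streptomyces this is only grounds for suspicion, and its extra protein may not be functional.

Therefore divide the conjugation between routine agar and LPMA, which contains 20% sucrose, 25 mM magnesium chloride and 5% horse serum. Delete a dispensable gene alongside to check delivery. Keep plates for two weeks, and hold each set on its own medium through the second crossover. Deletions on LPMA alone would indicate a medium effect. Once sensitive PCR shows no intact murG, transfer the mutants promptly to MYM for measurement.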